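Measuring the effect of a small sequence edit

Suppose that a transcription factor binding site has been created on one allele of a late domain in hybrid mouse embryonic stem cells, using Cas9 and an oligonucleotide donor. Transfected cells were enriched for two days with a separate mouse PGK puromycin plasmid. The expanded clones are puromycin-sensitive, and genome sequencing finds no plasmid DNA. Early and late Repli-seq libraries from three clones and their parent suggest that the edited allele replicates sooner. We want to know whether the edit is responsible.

Before attributing a timing change to an edit, consider what else the procedure left at the locus. A marker that remains there can have its own effect. Mouse PGK can advance a silent, late domain even when it drives only a short resistance transcript, probably through transcriptional elongation. For a retained marker, one would choose human PGK, keep the transcript short and terminated, and validate it with a cassette-only line.

In this example, the marker was on a plasmid that the cells have lost. There is no selection promoter at the locus, so neither a redesign nor a cassette-only line is needed. The ordinary analysis applies.

1. Assign reads to the two homologs using strain-specific variants, and discard reads that cannot be assigned.
2. Count reads in 50-kb bins, normalize for library size, and exclude bins with too little coverage to give a stable ratio.
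3. Calculate log2(early/late) for each allele in each sample. Higher values mean earlier replication.
4. In each clone, subtract the unedited homolog's value from the edited allele's value.
5. Subtract the same difference measured in the parent. This is the most important correction here, because homologs from different strains may replicate at different times without any editing.
6. Treat the independent clones as biological replicates. Test the corrected difference in individual bins and as an average across the domain, allowing for noise in the parental measurement.

If the clones agree on an advance larger than replicate variation, conclude that the edit makes this domain replicate earlier. The result does not by itself reveal the mechanism. If the apparent advance does not hold up, remember that two fractions can miss small changes in very late regions, and use multi-fraction Repli-seq before declaring the edit inactive. In either case, the promoter used for the brief selection has no bearing on the interpretation.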